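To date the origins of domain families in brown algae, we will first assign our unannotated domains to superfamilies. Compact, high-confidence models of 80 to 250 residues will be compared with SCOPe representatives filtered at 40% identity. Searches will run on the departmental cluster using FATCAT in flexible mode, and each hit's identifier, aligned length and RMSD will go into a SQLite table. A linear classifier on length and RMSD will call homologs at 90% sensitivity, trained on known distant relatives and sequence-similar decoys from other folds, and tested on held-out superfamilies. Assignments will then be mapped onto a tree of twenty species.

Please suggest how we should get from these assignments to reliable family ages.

The ages are most at risk from the assignments themselves, because one false match to an ancient superfamily can make a young algal family look billions of years old. Model quality is unlikely to be the cause, given compact, confident structures, and filtering SCOPe at 40% identity preserves its superfamily coverage.

My concern is how much freedom flexible alignment has on domains this small. FATCAT can ordinarily introduce up to five twists, and even three would divide a 120-residue domain into blocks of about 30 residues, roughly a hairpin or a helix and strand. Pieces that size superimpose well between unrelated folds. A decoy can thus achieve a long alignment and low RMSD by twisting, while a true distant relative achieves similar values intact. FATCAT's own score penalizes twists, but the table keeps only the two numbers that twisting improves. The classifier could still reach 90% sensitivity, probably by admitting many false matches. Compact single domains gain little from flexibility in return.

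Holding out superfamilies guards against memorization, but does not reproduce the scale of the search. Each query meets around two thousand superfamilies, so even a 0.1% false-positive rate per superfamily gives about two wrong matches against at most one right one. I cannot predict the actual rate, and decoys chosen for sequence similarity may understate it.

I would run FATCAT in rigid mode and retrain, then set the cutoff from whole-library searches of held-out domains with their own superfamily removed, so that no more than about 5% receive any assignment, even if sensitivity drops below 90%. Each family can then be placed at the last common ancestor of the species carrying it. Report that node as a minimum age assuming vertical inheritance, with families at the root dated only as at least that old, and unmatched domains left unassigned.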